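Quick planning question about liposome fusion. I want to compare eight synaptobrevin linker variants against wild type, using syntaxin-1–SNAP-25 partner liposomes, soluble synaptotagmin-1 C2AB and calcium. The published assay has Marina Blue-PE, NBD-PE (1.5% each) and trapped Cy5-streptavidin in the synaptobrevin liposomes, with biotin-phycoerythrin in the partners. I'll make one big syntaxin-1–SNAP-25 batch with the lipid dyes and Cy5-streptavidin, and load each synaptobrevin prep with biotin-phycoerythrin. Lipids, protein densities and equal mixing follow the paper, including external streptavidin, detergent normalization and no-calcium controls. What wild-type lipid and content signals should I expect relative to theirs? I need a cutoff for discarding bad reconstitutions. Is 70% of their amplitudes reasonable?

The proposed assay reverses the published labelling: the lipid dyes and Cy5-streptavidin move to the syntaxin-1–SNAP-25 liposomes, and biotin-phycoerythrin moves to the synaptobrevin liposomes. One labelled batch is economical and gives every variant the same starting fluorescence, but the published amplitudes carry over only if the readouts are indifferent to that exchange.

For a single round of fusion between equally sized vesicles mixed equally, they would be. The dyes are diluted twofold and the two content markers meet, whichever side they started on. Real populations need not be so symmetrical. Syntaxin-1 and SNAP-25 can form unproductive complexes, so a competent minority of those vesicles might each fuse with several synaptobrevin vesicles. Labelling one side then gives large dilution in few vesicles, while labelling the other gives small dilution in many. Because dequenching is nonlinear, the signals can differ for identical fusion. Differences in vesicle size add to this risk.

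The content signal also depends on how much of each marker is trapped and which is limiting, and encapsulation may differ between the two reconstitutions. External streptavidin suppresses signal from leakage, and no-calcium controls establish calcium dependence, but neither tests this asymmetry. Detergent normalization corrects for the amount of label without making the route to that maximum equivalent. Matching lipids and protein densities supports similar underlying fusion, yet still leaves the amplitudes uncertain in size and direction.

A 70% cutoff could consequently reject sound preparations or pass poor ones. Applied to variants, any activity cutoff would also discard the very defects being sought. The comparison itself remains sound, since wild type and variants share one arrangement.

Keep the reversed labelling, but do not adopt the published amplitudes as a standard. First measure three independent wild-type reconstitutions against the large batch. If both signals are reproducible and clearly above the no-calcium controls, use their mean and scatter to set the acceptance range for wild type in each run. If not, return to the published arrangement before making variants. Accept or reject variant preparations on protein incorporation and phycoerythrin loading, regardless of fusion amplitude.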